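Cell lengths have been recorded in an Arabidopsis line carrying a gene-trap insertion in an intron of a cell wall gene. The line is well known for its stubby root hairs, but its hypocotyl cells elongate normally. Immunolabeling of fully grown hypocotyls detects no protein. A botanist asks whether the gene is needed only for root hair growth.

These lengths arise through two steps: splicing determines how much protein survives the insertion, and each cell type converts that amount into growth. Write length as L = f(p), where p is the remaining protein. If the insertion is sometimes spliced out, p exceeds zero. A cell type whose growth plateaus at low p then looks normal, even while a more demanding type fails.

Necessity concerns f(0), which this line may never have sampled. It follows that the botanist should make a heritable deletion of essential coding sequence, backcross it, and self the heterozygotes. After confirming protein loss by immunoblot, she should measure both cell types in deletion, insertion and wild-type seedlings of identical age and accession, scoring heterozygotes apart. Short hypocotyl cells in the deletion would overturn the apparent selectivity.

Likewise, growth reflects protein present during elongation, which late labeling can miss. She should follow a tagged allele in whole cells from germination onward.

This model shows only what is possible. Assaying correctly spliced RNA and full-length protein checks whether this insertion actually leaks.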